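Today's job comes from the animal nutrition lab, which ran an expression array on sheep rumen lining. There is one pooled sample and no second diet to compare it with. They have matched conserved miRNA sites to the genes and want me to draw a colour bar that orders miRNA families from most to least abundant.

A continuous bar would promise more than these data hold, so I will use two colours. One goes to families whose targets test lower than the background of all expressed predicted targets, since those miRNAs are probably abundant. Grey goes to everything else, meaning that no repression was detected. Elevated targets earn no shade of their own, as their miRNAs should be about as abundant as those whose targets stay level. Such genes often carry long 3′UTRs with little GC, and I could easily mistake that gene property for released repression.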